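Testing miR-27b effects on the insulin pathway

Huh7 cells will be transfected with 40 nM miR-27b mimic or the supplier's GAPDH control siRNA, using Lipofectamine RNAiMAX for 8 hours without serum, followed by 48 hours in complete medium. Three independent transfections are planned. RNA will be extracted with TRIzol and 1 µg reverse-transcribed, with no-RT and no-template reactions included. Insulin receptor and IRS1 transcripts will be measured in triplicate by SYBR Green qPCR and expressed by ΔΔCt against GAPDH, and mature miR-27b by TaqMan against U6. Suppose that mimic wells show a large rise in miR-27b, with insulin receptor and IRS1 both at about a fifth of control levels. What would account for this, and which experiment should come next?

Let's write down what we divide by: each target is normalised to GAPDH, then compared with wells given GAPDH siRNA. That siRNA is a positive control for knockdown, so it depletes our reference in the control wells.

At 40 nM in Huh7 cells, we would expect roughly 70 to 90% knockdown after two days. At 80%, GAPDH comes up about 2.3 cycles late, and every target-to-GAPDH ratio in the controls is inflated fivefold. An unchanged transcript in mimic wells then reads as one fifth of control, exactly what we see for both genes. Real miRNA repression is usually nearer twofold or less, and seldom identical across targets. No-RT and no-template reactions would still look clean.

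Could the mimic itself shift GAPDH or U6? It would have to raise GAPDH about fivefold to explain this, which is unlikely, and modest U6 drift couldn't create a large miR-27b rise.

So the likeliest explanation is GAPDH knockdown in the controls, with little change in either target transcript. We should first check raw Ct values: with equal RNA input, we expect GAPDH two to three cycles later in controls, and similar insulin receptor and IRS1 values in both groups. We can re-assay the existing cDNA against RPLP0 and TBP. The next experiment is to repeat the transfection with a non-targeting mimic at 40 nM and validated references, adding receptor and IRS1 immunoblots. Reporter and signalling assays can wait until an effect survives that.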